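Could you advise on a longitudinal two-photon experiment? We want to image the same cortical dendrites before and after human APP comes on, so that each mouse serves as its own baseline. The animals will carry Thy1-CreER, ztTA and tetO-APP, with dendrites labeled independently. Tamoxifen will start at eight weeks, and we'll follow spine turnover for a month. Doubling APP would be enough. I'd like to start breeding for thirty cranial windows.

Use ROSA-LNL-tTA as your converter in place of ztTA. With Thy1-CreER and tetO-APP, it takes total cortical APP to between two and three times normal. The ztTA version produces no detectable human APP in young adult cortex, even though ztTA is reportedly better at driving a fluorescent reporter. Your dendrites would glow regardless, and you could mistake unchanged spines for evidence that APP has no effect.

Work in this order before booking the surgeries.

1. Generate a few litters to obtain mice heterozygous for Thy1-CreER, ROSA-LNL-tTA and tetO-APP. A mixed B6;ICR background is workable. Aim for about four to induce, four to leave uninduced and four nontransgenic controls.
2. At eight weeks, give the induced group 180 mg/kg of freshly prepared tamoxifen intraperitoneally once a day for five days. Plan for about one death in ten, here and in the imaging cohort.
3. Fourteen days after the first dose, dissect cortex and prepare RIPA extracts.
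4. Run about 30 μg of each beside a known positive lysate. Detect human APP with 6E10 at 1:3000, total APP with Y188 at 1:5000, and GAPDH with its antibody at 1:5000.
5. Calculate fold expression as the mouse's total APP/GAPDH divided by the mean of that ratio in nontransgenics.
6. Inspect the uninduced lanes, which represent your baseline imaging sessions. Should they contain human APP, test mice without CreER to learn whether the leak depends on it.
7. Should 6E10 detect only the positive lysate, recheck genotypes and run a PCR for stop-cassette excision. Investigate dosing and the driver if excision is absent, and tTA and the responder if it is present.

Once the induced mice reach about twofold and the uninduced mice show no human band, expand the colony and schedule the thirty windows.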